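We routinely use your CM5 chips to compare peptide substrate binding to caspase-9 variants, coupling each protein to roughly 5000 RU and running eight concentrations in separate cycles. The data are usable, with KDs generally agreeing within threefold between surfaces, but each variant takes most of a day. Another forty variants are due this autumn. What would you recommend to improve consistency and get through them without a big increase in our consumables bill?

I'd switch to reversible tag capture with single-cycle runs. One chip then serves many variants, each freshly loaded in a consistent orientation.

If your proteins are His-tagged, start with an NTA chip:

- Load 0.5 mM nickel chloride for 60 seconds, then capture to a matched level, around 2000 RU. That gives a theoretical Rmax of 20 to 30 RU for a 500 Da peptide. Matching matters because caspase-9 is activated by dimerisation.
- Inject five threefold concentration steps bracketing the KD, with a matching blank cycle. Fit the plateaus if kinetics are fast.
- Strip with 350 mM EDTA and repeat. Allow roughly one to two hours per variant, unattended.
- Include wild type daily, run duplicate captures, and report KDs relative to it.

If NTA drifts too much, the Biotin CAPture kit holds more firmly and is also reusable, but adds biotinylation and reagent costs. An anti-His antibody on your existing CM5 chips is another option, though its lower capacity suits larger peptides.

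Before committing, compare wild type and two known variants against your current data, and track capture levels to estimate chip lifetime. Active variants will cleave substrate peptides, so use a C287A background for true binding constants, or report the values as apparent. Dense surfaces may favour active dimers and inflate those values, because product release looks like dissociation. To see whether that applies here, also run wild type at half the loading, and suspect turnover if its KD falls while that of C287A stays put.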